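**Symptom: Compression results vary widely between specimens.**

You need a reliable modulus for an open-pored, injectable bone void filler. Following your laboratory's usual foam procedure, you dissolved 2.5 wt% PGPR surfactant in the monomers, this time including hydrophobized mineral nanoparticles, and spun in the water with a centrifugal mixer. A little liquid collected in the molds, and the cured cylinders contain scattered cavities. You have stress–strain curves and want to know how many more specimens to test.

The surfactant was already in the oil when the particles went in. That contact can undermine the emulsion, probably by shifting particle wettability, and would explain the free liquid and cavities. The inherited mixing step may contribute, because centrifugal mixers that suit surfactant emulsions can fail with particles. More replicates would only characterize defective foam.

Prepare new cylinders before estimating a sample size. Suspend the particles in PGPR-free monomer, reserving enough monomer to dilute the PGPR one to one by mass. Split the aqueous phase into three aliquots. Hand-shake the first and second into the oil in 25-second bursts, pour in the PGPR solution, and only then shake in the third. Do not postpone the PGPR until afterward, since at this dose you could get uniform cylinders with sealed pores and measure the wrong structure.

Reports on this order of addition disagree, so try it alongside PGPR-first and PGPR-last batches of equal composition. Resume compression testing once the water stays incorporated and electron microscopy shows connecting windows.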